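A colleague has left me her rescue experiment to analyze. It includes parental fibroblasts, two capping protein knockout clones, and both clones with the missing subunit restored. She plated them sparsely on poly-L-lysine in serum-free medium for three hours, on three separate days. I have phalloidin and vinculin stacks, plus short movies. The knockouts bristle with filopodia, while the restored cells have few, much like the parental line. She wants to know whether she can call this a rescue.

A rushed verdict could credit the restored protein for a loss of filopodia that was really caused by strong adhesion. That risk arises when fibroblasts sit on fibronectin, where even knockouts can have few filopodia and instead develop dense stress fibers and big focal adhesions. A low count there would tell me little.

Her cells, however, were all on poly-L-lysine, briefly and without serum. That is a weakly adhesive condition, and the knockouts plated alongside the others display their filopodia plainly. The surface is not hiding the phenotype, so I can analyze this as an ordinary rescue without asking for new coverslips.

First, I'll code the filenames so that I score blind. I'll inspect the actin channel for clipped pixels, paying attention to the brightest cells, and make a projection of each stack so that filopodia above the coverslip are not missed.

Next, I'll count the filopodia on each isolated cell and trace them from the cell margin to the tip, applying the same criteria to all five lines. Her movies will let me confirm that the structures I am scoring extend outward, since a withdrawing edge can leave similar strands behind.

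Then I'll average by line within each day, treating the three days as my replicates. For each clone, knockout minus parental gives the original effect, knockout minus restored gives the amount reversed, and restored minus parental gives whatever remains. I'll plot all three with their uncertainty and keep the clones separate so that any disagreement is visible.

If the numbers bear out the images, with both restored lines falling back near the parental level, she can call it a rescue. The sentence I would send her is that restoring capping protein reverses the excess of filopodia in these fibroblasts on poly-L-lysine.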